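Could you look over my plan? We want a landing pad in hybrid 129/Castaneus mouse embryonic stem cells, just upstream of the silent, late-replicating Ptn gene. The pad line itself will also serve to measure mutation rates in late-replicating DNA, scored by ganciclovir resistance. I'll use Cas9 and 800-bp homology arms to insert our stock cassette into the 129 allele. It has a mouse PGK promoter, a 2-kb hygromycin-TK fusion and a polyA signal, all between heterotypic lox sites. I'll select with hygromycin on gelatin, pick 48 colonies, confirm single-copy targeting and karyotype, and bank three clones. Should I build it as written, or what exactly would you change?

The targeting itself is conventional. Arms of 800 bp are adequate with Cas9, strain polymorphisms allow the 129 allele to be identified, and 48 selected colonies should yield three correct clones. Closed chromatin may lower efficiency, but hardly enough to justify a redesign. Growth on gelatin also avoids any need for resistant feeders.

The weak premise is that the locus will still replicate late after insertion. Its timing is known in the silent state, and you are adding a strong housekeeping promoter, then selecting for cells that keep it active. Such a promoter can recruit acetylation and favor earlier firing of nearby origins. One earlier origin would suffice to change the reporter's timing. Copy number, karyotype and drug responses would all look correct while you measured mutation in DNA that was no longer late.

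Against this, the transcript is only 2 kb, its polyA signal should limit transcription into Ptn, and late domains can impose their timing on small inserts. That makes a shift uncertain, but it does not neutralize the promoter, and the sequence you score sits exactly where its influence would be greatest. This would be tolerable in a pad used only for exchange. Here it threatens the measurement itself.

TK is needed only during selection, so it can remain off while mutations accumulate. An inducible promoter permits that, at the cost of supplying a transactivator from elsewhere. Silencing remains a concern with either promoter, since it also produces ganciclovir resistance and could easily outnumber true mutations.

I would replace PGK with a doxycycline-inducible promoter, express rtTA from Rosa26, and induce only for drug selections. Earlier replication caused by PGK is a substantial risk, roughly even odds in my judgment. Before banking, confirm by allele-specific replication timing that the uninduced, targeted 129 allele remains late. Count ganciclovir-resistant colonies as mutants only after sequencing the cassette.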